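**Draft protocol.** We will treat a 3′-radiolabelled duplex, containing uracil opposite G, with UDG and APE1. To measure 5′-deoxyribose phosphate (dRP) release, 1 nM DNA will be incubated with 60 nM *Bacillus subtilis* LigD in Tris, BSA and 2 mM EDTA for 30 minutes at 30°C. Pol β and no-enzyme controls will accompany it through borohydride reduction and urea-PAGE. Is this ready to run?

**Comments.** The draft pares a multifunctional enzyme's reaction down to a single step. Such economy can remove the surroundings that make an interaction productive. Beads bearing a malaria coat protein, for example, need much more antibody to be engulfed than live parasites do, possibly because they lack the native coat's arrangement.

Your DNA retains a one-nucleotide gap, whereas LigD apparently needs the upstream end flush with the downstream duplex. Expect a false negative, made convincing by Pol β's tolerance of gaps.

LigD gives detectable release only after filling, so this substrate calls for metal and nucleotide even though the lyase chemistry does not. Please revise as follows.

1. Replace the EDTA with 0.6 mM MnCl₂.
2. Run separate tubes with no nucleotide, 10 µM dCTP and 10 µM CTP.
3. Include a pre-filled nick with a dangling dRP, without nucleotides.
4. Score 5′-phosphate, adenylated and ligated bands together as released product.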